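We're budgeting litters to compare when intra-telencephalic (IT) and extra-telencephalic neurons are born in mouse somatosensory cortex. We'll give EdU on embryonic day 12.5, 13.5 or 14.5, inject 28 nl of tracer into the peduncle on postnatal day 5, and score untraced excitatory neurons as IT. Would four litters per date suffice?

Before counting litters, notice that one category consists of negatives. Wherever a label skips a subgroup, that category inherits it. An activation reporter in freshly injured hearts likewise leaves most activated fibroblasts dark, probably because it lags.

Your injection mainly labels day 13.5 neurons and misses the day 12.5 cohort, which is also non-callosal. Those cells would become IT, potentially reversing the birth order however many litters you used.

Mark IT neurons directly instead. On postnatal day 5, before transient axons are pruned, saturate the corpus callosum with 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites. Count traced cells in the opposite hemisphere on day 10. Set litter numbers from a pilot's variation in that fraction, allowing for rejecting poorly filled brains.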